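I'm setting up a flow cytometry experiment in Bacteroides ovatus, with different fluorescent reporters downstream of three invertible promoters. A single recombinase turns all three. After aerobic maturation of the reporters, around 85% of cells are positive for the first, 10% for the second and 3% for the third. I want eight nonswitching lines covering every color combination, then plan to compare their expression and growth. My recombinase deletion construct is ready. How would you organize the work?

Make one deletant, then derive the panel by lending it the recombinase on a plasmid. Direct deletion would mostly give lines with only the first color. Assuming independence, your rarest combination occurs at 0.15 × 0.10 × 0.03, so finding it would take thousands of deletants. Plasmid-borne recombinase can flatten that imbalance.

1. Verify one markerless deletion, whatever its colors.
2. Put the complete recombinase gene behind a functional promoter in a replicating E. coli–Bacteroides shuttle vector. It must not integrate, because you need to get rid of it.
3. Conjugate it into the deletant and grow with antibiotic.
4. Compare the culture with its parent and your original switching strain by orientation PCR and cytometry. Move on only when each promoter is well represented in both directions. Otherwise, grow longer or change the expression level. Bias removal rests on endpoint PCR for one enzyme in one species, so don't count on eight equal populations.
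5. Propagate several separate cultures without antibiotic, plate them, and patch colonies to find sensitive ones. Keep passaging if few have lost resistance.
6. Type all three promoters by PCR. Estimate the scarcest combination's frequency, p, from your first batch, and screen n = ln(0.05)/ln(1 − p) clones for a 95% chance of finding it. At 5%, that means about 60.
7. Restreak and save several independent isolates of each combination. Use allelic exchange if one never appears or the plasmid will not cure.
8. Show by PCR that the vector and intact recombinase gene are gone and that orientations stay single after passage. Continued flipping would suggest a second recombinase.
9. Sequence the switches, since extra inverted repeats may lower transcription.

For the comparison itself, measure transcripts from all three loci in all eight lines, because one active locus can strongly alter another. Also check for settling before trusting optical density, as some combinations may clump.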